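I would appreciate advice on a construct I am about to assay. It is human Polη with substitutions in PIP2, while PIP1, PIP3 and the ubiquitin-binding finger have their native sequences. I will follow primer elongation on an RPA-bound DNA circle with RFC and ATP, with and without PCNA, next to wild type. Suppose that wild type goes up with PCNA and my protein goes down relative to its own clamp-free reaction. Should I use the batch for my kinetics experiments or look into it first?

Hold the batch and troubleshoot it in the ordinary way. A protein with only one PIP box mutated should still be stimulated by PCNA, just slightly less than wild type.

There are Polη variants for which a decrease is normal in this assay. The mutant lacking all three boxes falls with both PCNA and monoubiquitinated PCNA, and one retaining only PIP2 and the finger falls with unmodified PCNA. Your construct keeps PIP1 and PIP3, so neither case accounts for your supposed result.

Stimulation of wild type would show that the assay can work. Check the tube labels and construct sequence, then confirm the protein's identity and concentration. Make sure that the two enzymes receive the same reaction mix and comparable amounts of storage buffer. Repeat them side by side at 0.25, 0.5 and 1 nM, reading each against its own clamp-free lane and comparing basal activity with a reference preparation.

If PCNA still lowers extension, keep this batch out of the kinetics work until you find the cause or replace it.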